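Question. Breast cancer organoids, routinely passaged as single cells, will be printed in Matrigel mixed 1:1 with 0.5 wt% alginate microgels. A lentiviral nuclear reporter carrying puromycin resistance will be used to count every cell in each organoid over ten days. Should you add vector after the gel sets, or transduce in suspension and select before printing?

Model answer. Damage from dissociation is little concern, since this line tolerates it at every passage.

The matrix is a blend, and blends can admit things that their ingredients exclude. Indeed, this one allows nearly 90% of organoids to be labeled after setting, whereas pure Matrigel allows almost none. That advantage is useful, however, only when a partly labeled organoid will do. Here every nucleus must be counted, and any dark cell would make the count too low.

The conventional route is therefore correct. Transduce the cells in suspension, apply puromycin until an untransduced control has died, and expand the survivors. Confirm that they are uniformly fluorescent, then print them in the composite as planned.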